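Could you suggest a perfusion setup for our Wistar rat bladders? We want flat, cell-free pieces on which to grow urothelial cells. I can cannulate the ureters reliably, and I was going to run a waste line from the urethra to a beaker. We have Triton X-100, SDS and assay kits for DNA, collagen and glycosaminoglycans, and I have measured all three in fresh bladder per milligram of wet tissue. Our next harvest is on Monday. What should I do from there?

Change the outlet first. Cut off the bladder apex and let the waste run straight out of that opening. You want flat pieces, so you have no need for a closed organ.

With a urethral waste line, the bladder distends, and that makes both cleaning and preservation worse. You should expect double or triple the residual DNA, a thinned wall, and only about half the collagen and a quarter of the glycosaminoglycan. An open apex keeps both components near their fresh levels. Stretching may injure the matrix while pooled liquid lets DNA reattach, but that explanation is untested.

Starting on Monday, work in this order.

1. Take each bladder with both ureters and store it at −80°C for 24 hours or longer.
2. Thaw it at room temperature and snip away the apex.
3. Attach the ureters to the pump with 26-gauge needles. Put nothing on the outlet that could add backpressure.
4. Start the flow at 3 ml/min. The bladder should stay slack. If it rounds up or holds liquid, clear the hole or cut it wider.
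5. Deliver 1% Triton X-100 for 6 hours, switch to deionized water for 1 hour, and then deliver 1% SDS for 2 hours.
6. Wash for 24 hours with deionized water.

Treat the first batch as a pilot, since the evidence extends to just this flow rate in rats. Run your three assays, DAPI staining and wall measurements beside fresh tissue. You are looking for normal thickness and composition with no nuclear staining. Thin tissue that still stains should send you back to the drainage before you add detergent time.

Dry some samples as well. Your wet-weight DNA divided by (1 − water fraction) is the figure to compare with the usual 50 ng/mg limit, and meeting it may take a nuclease step. Finally, check an extract for cytotoxicity before adding urothelial cells.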